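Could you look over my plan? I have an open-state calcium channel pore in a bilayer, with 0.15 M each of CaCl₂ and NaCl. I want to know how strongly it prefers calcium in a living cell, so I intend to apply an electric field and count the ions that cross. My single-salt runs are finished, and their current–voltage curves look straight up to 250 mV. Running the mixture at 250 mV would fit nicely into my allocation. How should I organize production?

Crossing counts in a mixture arise from competition. Calcium occupies the filter and advances when another calcium ion knocks it through, while sodium must squeeze past. Every extra 100 mV supplies about 10 kJ/mol per elementary charge, plausibly enough to undermine that block. A pore that favors calcium by tens to one at 100 mV can show almost no preference at 200 mV. Your straight single-salt curves cannot reveal this, because they involve no competition.

1. Move production to about 100 mV or less. This matters most. Calculate the effective voltage as V = fELz, from the charge-scaling factor, input field and box height. Compare ratios only at matching V, and report any 250 mV runs separately.

2. Before launching, scale both ions and charged side chains, remove overlapping NBFIX corrections, and refit the calcium radius to a Ca–water oxygen distance of 0.242 nm. Tune f against experimental conductance near 100 mV, using Nq/(tV) for N crossings in time t, with q unscaled. Start from 0.87 for CaV1 with CHARMM36m, and validate on unfitted cations or mutants.

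3. Gain events through replicates and longer runs. Expect only a few calcium crossings per microsecond, and budget tens of microseconds.

4. At each voltage, compare sodium conductance and filter occupancy with and without calcium. An intact block can suppress sodium several hundredfold.

5. Report both counts and a 95% interval. With a handful of sodium events, it can span a factor of ten.

6. Cross-check with free-energy profiles that include the incoming third ion, since omitting it inflates the calcium barrier. The estimate exp(ΔΔG‡/RT) ignores the field and alternative paths, so it will not predict your counts.

The evidence for this collapse is limited, and its mechanism is unsettled. Step 4 will help locate your model's threshold. None of this establishes that real channels fail at 200 mV.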